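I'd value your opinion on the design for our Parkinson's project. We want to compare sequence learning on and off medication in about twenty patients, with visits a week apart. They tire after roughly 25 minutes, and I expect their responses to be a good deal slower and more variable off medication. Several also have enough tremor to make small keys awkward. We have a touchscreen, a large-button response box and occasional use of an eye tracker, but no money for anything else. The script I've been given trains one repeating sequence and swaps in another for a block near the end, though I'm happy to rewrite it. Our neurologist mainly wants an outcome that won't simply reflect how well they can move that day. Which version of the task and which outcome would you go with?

I'd use the large-button box with a probabilistic sequence, and measure the proportional slowing on unexpected targets. Mixing expected and unexpected trials throughout means that fatigue and drug fluctuations affect both alike, whereas a late swap block lands just when patients are tiring.

1. Draw 85% of targets from one 12-item second-order sequence and 15% from a matched alternative. Aim for eight blocks of 60 trials, with a 250 ms gap after responses and short rests, stopping by 20 minutes. Pilot this off medication.
2. Analyse correct log reaction times in a mixed model, testing the interaction of trial type and medication. Logs allow for general slowing, though imperfectly, so also check accuracy and whether the effect tracks motor scores.
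3. Use fresh sequences at the second visit, counterbalancing them and medication order. Keep the time of day and responding hand constant, and have your neurologist set the withdrawal, usually at least 12 hours overnight.
4. Log button releases and filter out tremor double presses.

If several patients can't manage the buttons, anticipatory eye movements are the best alternative, provided you can book the tracker for every visit, though Parkinson's affects saccades too. I'd skip the touchscreen, which adds reaching time. Twenty patients will only reliably reveal a fairly large medication effect, so choose one primary outcome beforehand.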